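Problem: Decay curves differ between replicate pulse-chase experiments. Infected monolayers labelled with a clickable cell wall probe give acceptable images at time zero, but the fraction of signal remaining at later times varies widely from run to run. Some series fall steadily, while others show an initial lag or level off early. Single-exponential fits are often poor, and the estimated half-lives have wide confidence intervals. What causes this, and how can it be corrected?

The likeliest cause is an inconsistent start to the chase. Host cells retain free probe and bacteria hold labelled precursors, so incorporation continues after washing and produces a variable lag. Standardise three warm washes, change the medium again after 10 to 15 minutes, and include about a tenfold excess of the unlabelled counterpart, after checking that it leaves growth unchanged. If a lag persists, fit from its end, using the same rule in every run, and report the rate as net label loss.

With dipeptide probes, incorporation can continue despite the competitor and hide rapid turnover. Check with a parallel chase containing a reversible inhibitor that you have confirmed blocks labelling (such as 125 µM MP265 for Chlamydia), sampling closely over the first hour. If loss is faster, fit that curve and report it as loss during synthesis arrest. Signal returning after inhibitor washout, without new probe, reveals a reservoir.

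Next is variation in bacterial growth and survival. Division dilutes the signal per bacterium without any wall being lost, while dead or dormant bacteria can retain label and create a plateau. Keep the inoculum growth phase, multiplicity of infection, host confluence and pulse timing constant, and remove extracellular bacteria. Measure both bacterial number and total bacterial fluorescence per well to separate dilution from net loss.

Measurement can also distort the curve. Finding bacteria by their click signal drops the dimmest from later samples, so segment on an independent marker and subtract the background from infected, clicked, no-probe wells. Click each series together with one mix and fresh ascorbate, and image at fixed settings. Use at least three wells per time point and extra at zero, since an error there affects every normalised value.

To tell these apart, first replot the existing data as unnormalised distributions alongside bacterial counts. An early rise in total signal suggests continued incorporation, signal per bacterium halving with each doubling indicates dilution (of wall label or of a reservoir feeding it), and a persistent bright subset suggests non-growing cells. A plateau at the no-probe level is simply background. Clicking duplicate fixed wells on different days will expose staining variation.

Then repeat with six to eight time points spanning about three half-lives, fitting each run separately. Add a plateau or second component only if it is reproducible, as it may be when poles and side walls turn over differently. If no model fits consistently, report the fraction remaining at a preselected time.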